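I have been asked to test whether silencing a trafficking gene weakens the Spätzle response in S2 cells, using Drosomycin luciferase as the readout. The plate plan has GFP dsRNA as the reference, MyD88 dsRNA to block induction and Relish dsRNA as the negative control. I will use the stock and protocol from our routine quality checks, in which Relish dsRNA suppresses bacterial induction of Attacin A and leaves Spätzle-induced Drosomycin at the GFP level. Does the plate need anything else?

Relish would be the wrong choice if our cells needed it for this readout. That happens in at least one S2 stock, where silencing Relish lowers the Spätzle-induced reporter and silencing Imd does not. Imd is therefore the default negative control, with MyD88 as the blocker.

Labs get different answers on Relish, so what counts is a local test, and our quality checks are that test. Attacin A shows that the knockdown works, and the Drosomycin response survives it. I am changing neither cells nor protocol, so I will keep Relish and run the plate as drawn.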